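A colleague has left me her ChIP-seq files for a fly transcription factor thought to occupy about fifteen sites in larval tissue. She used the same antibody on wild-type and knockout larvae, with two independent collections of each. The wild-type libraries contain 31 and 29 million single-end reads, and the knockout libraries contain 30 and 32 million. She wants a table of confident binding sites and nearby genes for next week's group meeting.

I will call peaks on each complete ChIP library against its knockout, using ordinary MACS2 settings. A factor with so few sites would need more care if the ChIP were roughly ten or more times deeper than the control. There, internal scaling can lose real peaks, and calling random subsets near the control's depth can recover them. These four libraries all have about 30 million reads, so there is almost nothing to scale. Discarding reads would only risk losing weak sites.

My plan is as follows.

1. I will check read quality, align all four libraries to the same fly assembly, and apply the same mapping quality filter to each.

2. I will run strand cross-correlation to estimate fragment length and assess enrichment. With about fifteen sites, having under 1% of reads in peaks or a normalized strand coefficient below 1.05 would not make me reject the data. Relative strand correlation is more informative.

3. For the first collection, I will run `macs2 callpeak -t wt1.bam -c ko1.bam -f BAM -g dm -q 0.05 -n rep1`, then do likewise for the second. If there are too few peaks to build a fragment model, I will add `--nomodel --extsize L`, using my estimated length for L.

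4. I will remove blacklisted regions and compare the two lists. Peaks found in both collections will form the confident set, and those found in only one will be marked provisional.

5. I will view wild-type and knockout tracks at every peak and around related genes. Any weak site that I spot only by eye will be reported separately.

6. I will tabulate coordinates, summits, fold enrichment, q-values and nearest genes, and suggest ChIP-qPCR against the knockout for any provisional site she wants to pursue.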